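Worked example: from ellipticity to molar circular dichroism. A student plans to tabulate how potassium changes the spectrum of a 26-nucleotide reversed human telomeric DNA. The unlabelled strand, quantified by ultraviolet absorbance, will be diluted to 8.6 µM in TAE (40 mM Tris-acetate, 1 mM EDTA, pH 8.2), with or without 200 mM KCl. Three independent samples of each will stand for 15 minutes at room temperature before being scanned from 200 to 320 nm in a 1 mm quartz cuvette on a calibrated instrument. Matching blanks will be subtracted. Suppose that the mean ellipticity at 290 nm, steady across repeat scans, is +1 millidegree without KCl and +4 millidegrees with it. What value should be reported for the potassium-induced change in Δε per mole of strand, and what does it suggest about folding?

With ellipticity θ in millidegrees, Δε = θ/(32,980 × c × l), where c is the molar strand concentration and l is the path in centimetres. The denominator is 32,980 × 8.6 × 10⁻⁶ × 0.1 = 0.0284, giving about 35 M⁻¹ cm⁻¹ without KCl and 141 M⁻¹ cm⁻¹ with it.

The buffer could mislead if it substantially folded the DNA beforehand. However, Tris is too bulky to occupy a quadruplex's central channel, and any sodium supplied with the EDTA amounts to only a few millimolar, a weak stimulus beside 200 mM potassium. TAE is also present in both samples, so any modest starting structure is a legitimate part of the baseline. Absorption by buffer and chloride may spoil readings near 200 nm, but is negligible at 290 nm.

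The potassium-induced change should be reported as approximately +106 M⁻¹ cm⁻¹ per mole of strand at 290 nm, reasonably rounded to +1.1 × 10². The fourfold increase is consistent with potassium promoting a G-quadruplex with antiparallel or hybrid-type stacking, although this wavelength alone establishes neither the exact topology nor the fraction folded.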